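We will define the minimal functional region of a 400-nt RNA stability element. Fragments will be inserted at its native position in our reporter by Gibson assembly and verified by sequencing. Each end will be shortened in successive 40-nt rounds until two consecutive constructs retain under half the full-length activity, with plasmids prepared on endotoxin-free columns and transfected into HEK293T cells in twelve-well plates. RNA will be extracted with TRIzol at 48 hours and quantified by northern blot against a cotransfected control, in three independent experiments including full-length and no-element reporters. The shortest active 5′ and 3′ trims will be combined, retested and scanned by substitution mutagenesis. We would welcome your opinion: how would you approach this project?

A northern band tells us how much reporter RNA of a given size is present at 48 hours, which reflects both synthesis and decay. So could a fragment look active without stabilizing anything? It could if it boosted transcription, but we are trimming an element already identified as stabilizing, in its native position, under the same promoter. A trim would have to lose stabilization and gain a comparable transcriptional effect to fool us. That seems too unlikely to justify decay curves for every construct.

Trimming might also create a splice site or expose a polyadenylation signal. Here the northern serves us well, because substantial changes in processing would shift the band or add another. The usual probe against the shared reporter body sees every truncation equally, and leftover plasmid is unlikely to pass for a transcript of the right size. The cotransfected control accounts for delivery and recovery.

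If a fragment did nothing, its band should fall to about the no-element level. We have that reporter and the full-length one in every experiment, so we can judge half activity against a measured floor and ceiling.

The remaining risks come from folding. A cut through a dispensable domain could leave a strand that mispairs with the core. Would requiring two failures protect us? Only if the second cut removed that strand. RNA domains can easily span several 40-nt steps, so successive constructs could fail for the same reason, and we would stop just short of the cut that restores activity. Retesting the combined trim would not warn us, because an oversized fragment still works.

We cannot know whether this element behaves that way, but finding out takes at most eighteen truncations in all. I would therefore carry both series across the whole element regardless of failures, and take the shortest reproducibly active construct from each as the boundary, even if longer ones are inactive. Those are the trims we should combine, retest and scan.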